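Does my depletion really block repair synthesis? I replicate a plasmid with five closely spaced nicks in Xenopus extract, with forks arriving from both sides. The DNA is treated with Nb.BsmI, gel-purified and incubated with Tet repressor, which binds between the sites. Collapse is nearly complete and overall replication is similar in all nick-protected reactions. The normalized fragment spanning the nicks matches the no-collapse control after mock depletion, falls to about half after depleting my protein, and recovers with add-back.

Blaming the clustered nicks would wrongly discard a real repair defect. That worry applies to tandem Cas9 nickase targets, which can suppress completion, probably because the enzyme lingers on the DNA. Your nicks came from Nb.BsmI, which purification removed, and your mock reaction shows that they are repairable.

Read the experiment as usual. With collapsed fraction f near 1, the no-repair expectation, 1 − f/2, is about half of control. Depletion brings you there and add-back reverses it, supporting a requirement for your protein in completing synthesis. Keep the substrate and run your replicates.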